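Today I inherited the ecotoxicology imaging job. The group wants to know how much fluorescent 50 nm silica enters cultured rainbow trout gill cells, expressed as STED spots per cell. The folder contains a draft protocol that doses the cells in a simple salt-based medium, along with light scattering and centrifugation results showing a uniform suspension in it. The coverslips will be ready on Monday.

What I need is separable spots on actual cells, and nothing in this folder tests that. The draft medium has no protein, so silica could stay dispersed in the tube yet pile into micrometre-sized agglomerates on the gill cell membranes. I could not rescue that at the microscope. The piles would saturate the detector, gentler excitation would lose lone particles, and watershed would have no dips to cut along.

I will therefore dilute the stock freshly into the cells' L-15 medium with 10% serum. I will start near 9 × 10¹⁰ particles/mL, which is about 11 µg/mL at this diameter, and expose for five hours at their normal temperature. After two washes and fixation, I will inspect one coverslip. Large surface patches will mean trying less silica, and discrete spots will mean I can collect stacks and count.

This approach rests on a single lung cell line, so fish cells need that check. If the group requires protein-free exposure, I must warn them that qualitative confocal images may be all I can deliver.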